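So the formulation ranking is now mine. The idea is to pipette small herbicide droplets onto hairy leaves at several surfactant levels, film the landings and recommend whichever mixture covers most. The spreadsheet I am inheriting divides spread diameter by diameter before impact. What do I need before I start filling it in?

I need to look for bubbles first, in about 20 filmed droplets each of the weakest and strongest mixtures. For glyphosate pipetted onto Ageratum conyzoides, going from 0.25% to 0.75% organosilicone wets roughly 10–30% more leaf yet lowers that ratio, probably because air swells the incoming droplets. My ranking could flip too.

Bursting bubbles could also widen footprints, so if I see any, I'll try gentler dispensing and reweigh the delivery. Then I'll choose by measured, settled wetted area, holding liquid volume, release height and waiting time equal.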